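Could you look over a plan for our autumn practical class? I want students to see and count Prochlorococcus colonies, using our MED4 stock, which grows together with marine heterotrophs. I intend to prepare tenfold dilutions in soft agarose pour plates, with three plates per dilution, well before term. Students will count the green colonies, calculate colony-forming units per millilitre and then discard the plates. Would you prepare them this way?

Yes, I would use pour plates. Their weakness matters when someone picks a colony to found a pure culture, because heterotrophs often travel with it. In that situation, some strains give clean colonies from dilute spots dried on a filter over agar containing helper bacteria.

Your students will only count green colonies and discard them, so purity has no bearing on the exercise. MED4 also grows in pour plates, whereas it fails on filters over the helper Henriciella.

Prepare 0.3% low-melting-point agarose in seawater with Pro99 nutrients, 1 mM fresh sulfite and 6 mM bicarbonate. Let it cool to your usual pouring temperature, mix in the dilutions of an exponentially growing stock, and pour. Seal the plates and incubate them under the strain's normal light and temperature, allowing several weeks.

Have the class choose plates with well-separated green colonies and divide each count by the volume of original stock that the plate received. Go ahead with the triplicate series as you designed it.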